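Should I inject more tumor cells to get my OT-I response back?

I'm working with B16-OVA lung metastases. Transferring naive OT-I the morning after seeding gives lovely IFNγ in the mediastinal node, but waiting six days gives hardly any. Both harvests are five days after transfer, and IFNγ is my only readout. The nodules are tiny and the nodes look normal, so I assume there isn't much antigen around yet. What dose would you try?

Best answer: Leave the dose alone until you have stained for CD69. Tiny established nodules can supply plenty of antigen to an uninvaded node, with the responding cells stopping short of making IFNγ. Your morning-after result is likely an injection artifact, perhaps from dead tumor cells acting as an adjuvant, so use it only to show that the assay works.

Repeat both timings alongside unchallenged recipients, taking extra mice 24 hours after transfer for CD69. Label the donor cells with a division dye, and keep your five-day harvest with a five-hour peptide restimulation. If CD69 stays flat, your antigen explanation is reasonable. If it rises normally and the cells divide, suspect incomplete differentiation, and check IL-4, IL-5, IL-9, IL-10 and IL-17 for a different fate.

A heavier dose could also hasten invasion. Normal-looking nodes can hide tumor, so use qPCR at transfer and harvest. A stable, noninvasive line helps too, because the defect needn't involve spread or continued growth.

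Not everyone sees this pattern, so let your own CD69 stain settle it.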